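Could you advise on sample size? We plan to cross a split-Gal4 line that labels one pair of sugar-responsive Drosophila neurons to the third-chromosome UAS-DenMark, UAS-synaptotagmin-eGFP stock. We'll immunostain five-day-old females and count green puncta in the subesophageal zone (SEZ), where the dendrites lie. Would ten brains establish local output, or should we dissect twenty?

The usual worry is a driver that labels neighboring cells, but yours is confined to one pair. Your count also assumes, however, that the reporter is dark wherever Gal4 is missing. An uninduced gene may still make some product, which sensitive detection magnifies. Yeast that secrete a protein strongly from a methanol-inducible promoter can stain fully on blots without methanol, probably for this reason.

Your reporter can give aberrant green SEZ staining with unrelated drivers, probably independently of Gal4, although the evidence is only qualitative. That would inflate your counts and make a dendrite look mixed. Twenty brains would repeat the error, because all carry the same reporter.

Spend the extra dissections on that stock crossed to flies without Gal4, stained alongside and imaged identically. Set your threshold, and then your sample size, from the variation among those controls. Claim local output only for puncta that clearly exceed them and follow your neurons' branches in single optical sections.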